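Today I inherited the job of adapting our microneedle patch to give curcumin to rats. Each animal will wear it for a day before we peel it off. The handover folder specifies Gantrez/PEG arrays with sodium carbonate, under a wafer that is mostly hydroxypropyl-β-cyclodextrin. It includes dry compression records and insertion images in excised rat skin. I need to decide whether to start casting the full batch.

I should hold off, because this much cyclodextrin can make Gantrez/PEG leave tips behind, and dry records cannot warn me. Evidence is slim and may not transfer to rats, so I'll check. I'll put these arrays and citric-acid-crosslinked PVA/PVP, my likelier choice, in excised skin for 24 hours under real wafers and glucose-substituted ones. Before wiping, I'll inspect skin and needles microscopically and calculate the percentage of original needles missing tips. If only cyclodextrin causes loss, I'll switch hydrogels. Delivery comparisons can wait until a pairing comes out whole.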